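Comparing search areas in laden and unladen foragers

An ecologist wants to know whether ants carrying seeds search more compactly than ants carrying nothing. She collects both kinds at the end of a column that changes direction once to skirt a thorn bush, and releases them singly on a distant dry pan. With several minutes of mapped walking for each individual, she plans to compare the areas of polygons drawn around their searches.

The comparison depends chiefly on where each search is taken to begin. Starting at the first sharp turn is reasonable for straight routes. After a bent route, however, that turn may lead onto the next leg's bearing, even where pheromone and known landmarks are missing. The polygon then encloses a stretch of directed travel, and a group that retraces more will appear to search more widely.

Before calculating areas, divide the tracks at turns above 60° maintained for 20 cm or more. Within each group, test the headings of successive segments with the Rayleigh statistic, Z = nr², where n is the number of ants and r the mean resultant length. A directed second segment whose 95% confidence interval contains the inner leg's homeward bearing supports retracing. Its starting point need not match the bend, because ants may switch after two-fifths to four-fifths of that distance.

Draw polygons from the first segment with scattered headings onward, using equal search durations. Small samples can mask direction, and leg switching is documented in only one species, so plot both groups' headings before relying on the areas.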